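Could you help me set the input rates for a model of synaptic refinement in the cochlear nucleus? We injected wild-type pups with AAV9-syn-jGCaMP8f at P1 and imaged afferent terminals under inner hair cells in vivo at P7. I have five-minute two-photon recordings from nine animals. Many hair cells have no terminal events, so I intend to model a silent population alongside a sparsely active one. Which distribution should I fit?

Get a transgenic baseline before fitting anything. With your injection schedule, detected rates can be around tenfold below transgenic rates, probably because weakly expressing terminals give too few photons to reveal small transients. Your model could end up refining its synapses around silence that does not exist.

1. Image P7 Snap25-GCaMP6s pups for at least five minutes per field, keeping the duct sealed and covering pillar and modiolar terminals.
2. After motion correction, express traces as (F − F0)/F0, where F0 is baseline. Keep peaks above two trace standard deviations and wider than 200 ms at half maximum.
3. Pool each hair cell's terminals, merge peaks within one second, and divide by duration. Expect roughly one or two events per minute.
4. Fit your input distribution to these rates. Make spikes per transient a separate parameter, and allow for some missed events even here.

Keep the viral rates only as lower bounds. Weak expression has not been isolated as the cause, so plot your existing rates against resting brightness and noise to see whether the silent population is simply the dim one.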